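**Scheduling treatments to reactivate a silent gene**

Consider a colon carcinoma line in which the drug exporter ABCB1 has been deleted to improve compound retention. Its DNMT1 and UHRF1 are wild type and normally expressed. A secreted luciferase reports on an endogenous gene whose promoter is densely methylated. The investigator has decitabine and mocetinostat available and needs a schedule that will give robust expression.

Use the conventional order, giving decitabine first to demethylate the promoter as cells divide, and then adding mocetinostat. Include vehicle and each drug alone, and expect little from mocetinostat by itself.

Class I HDAC inhibition alone can strongly activate a methylated reporter in cells whose DNMT1 is truncated and depleted, probably because that protein assembles repressors poorly. The engineered change in this line affects drug export, and DNMT1 is normal. Dense methylation can therefore be read in the ordinary way, as a sign of firm silencing.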